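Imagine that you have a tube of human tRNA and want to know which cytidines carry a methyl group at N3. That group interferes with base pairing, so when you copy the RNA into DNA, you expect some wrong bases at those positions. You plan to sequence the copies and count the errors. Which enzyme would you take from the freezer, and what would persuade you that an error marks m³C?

Many of you will pick HIV-1 reverse transcriptase, because you have learned that it is error-prone. But an enzyme facing a methylated base can also simply quit, and we need it to make the mistake and carry on. On synthetic m³C RNA, ProtoScript II quits less often. It gives slightly more mutations too, though that margin could be noise.

The enzyme itself is probably the reason. However, the ranking comes from one sequence context with each enzyme in different conditions, so buffer, temperature or enzyme amount could be responsible. Learn the whole recipe, then, along with the name.

First, add a synthetic m³C spike-in and ligate the 3′ adapter. Next, take about two-thirds of the RNA and incubate it with the demethylase AlkB D135S for two hours at 25 °C. What is left becomes your untreated replicates.

Now comes the step that matters most. Copy each portion with ProtoScript II in the buffer it comes with, adding 1 mM dNTPs, 10 mM DTT and RNase inhibitor, for an hour at 42 °C. You may continue for 16 hours at 35 °C. With that extension, the method finds nearly all established human tRNA sites, although the extra time isn't shown to help. Ligate your second adapter to the cDNA, which keeps the truncated copies, and sequence.

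At every cytidine, divide the non-C calls by coverage. Then take one minus the treated rate over the untreated rate, which is your AlkB sensitivity. Expect a strong site to go from around 80% mutation to nearly nothing. Begin with minimums of 20 reads, 20% mutation and 50% sensitivity, and look at unmodified cytidines and replicate agreement before settling on them. Position 32 of serine and threonine tRNAs should pass, and anything new needs independent confirmation.

So take out the ProtoScript II, and believe a mismatch when it repeats and AlkB knocks it down.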